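Extra phospho-ERK does not establish a gain of function

A mutation can add phospho-ERK staining yet suppress activated Ras. In the C. elegans germline, loss of rskn-1 produces extra diphospho-MPK-1 (dpMPK-1, activated ERK) in the gonad loop, but not in early pachytene, and leaves oocytes normal. It suppresses the small oocytes of activated Ras, let-60(ga89ts), at 25 °C and enlarges the oocytes of weak mpk-1(ga111ts) at 20 °C. Neither interaction shows at the other temperature. Predicting from staining gets both backwards.

Any experiment that infers pathway output from staining alone is at risk. Be alert when extra signal is confined to one region and the expected phenotype is missing. Morphology misleads too: ooc-5 mutants make small oocytes with normal dpMPK-1.

Ras-driven small oocytes likely arise from precocious activation in early pachytene rather than from activation in the loop. RSKN-1 possibly both limits MPK-1 phosphorylation through feedback and promotes the pathway's effect on oocytes, so that its loss raises staining while lowering output. Alternatively, it could affect oocyte growth through a parallel pathway.

The following check is workable, though not proven to measure signaling better than staining alone. Score dpMPK-1 separately in early pachytene, midpachytene, the loop and proximal oocytes. Then cross your mutation into both mpk-1(ga111ts) and let-60(ga89ts), and measure your output beside the single mutants at 20 °C and after shifting mid-L4 animals to 25 °C for 24 hours.

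For comparable staining, prelabel each genotype with a different marker antibody and pool the gonads with wild type for dpMPK-1 antibody incubation (1:400, overnight at 4 °C). Image them on one slide with exposure set on wild type.

The mismatch extends beyond oocyte size: rskn-1 mutants disassemble the synaptonemal complex normally despite their loop signal, unlike activated Ras mutants. The reversed interactions, however, are established for oocyte phenotypes with the rskn-1(ok159) deletion. For other ERK substrates, feedback regulators or tissues, treat suppression as a real possibility and test the interaction.

Do not assume that losing LIP-1, a proposed MPK-1 phosphatase, either raises or lowers germline signaling. Its role is disputed: mutants show reduced staining, normal staining, or extra loop or oocyte signal, and even the same allele gives opposite results for unknown reasons. LIP-1 does behave as an inhibitor in some settings. Even with lower bulk phospho-MPK-1, lip-1 mutants can have extra damage-induced apoptosis that weak mpk-1 suppresses, and removing both lip-1 and fbf-1 expands activation and causes MPK-1-dependent apoptosis. Test the region and output you care about.

Before claiming that MPK-1 activity itself has changed, check phosphorylation of a substrate such as HTP-1 at S325. When staining and crosses disagree, base your predictions for the output you scored on the crosses.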